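A tube of concentrated diatom medium can hold a sulfated sugar polymer and still give no signal with the enzymes that digest it. Neighbouring polymers possibly inhibit them. After purification by anion exchange, the target becomes detectable, although none has been added.

In a blood assay for oxidised glutathione, extraction with dichloromethane lowers the response when the extract makes up much of the reaction, probably because traces of solvent inhibit the detecting enzyme. Switching to octanol preserves nearly all of it. In each assay, the response per unit of target depends on what else is present. Consider how this affects a calibration plan.

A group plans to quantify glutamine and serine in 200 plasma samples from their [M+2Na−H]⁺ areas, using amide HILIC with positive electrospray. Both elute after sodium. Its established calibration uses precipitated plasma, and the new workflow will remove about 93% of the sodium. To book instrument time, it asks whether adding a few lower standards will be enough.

The electrospray corresponds to the enzymes, and sodium to their inhibitors. Taking it away relieves suppression, but here it also takes away an ingredient of the signal. The group has allowed only for that second effect. If the first dominates, the old curve will overestimate concentrations, and the extra standards will cover the wrong end of the response.

Which effect wins must be measured. Present evidence, which is narrow, indicates that polar amino acids eluting after sodium can gain disodium area, probably because they were short of ionization more than of sodium. Reductions are confined to the earliest, least polar ones, such as phenylalanine and tryptophan.

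The group should book a pilot comparing absolute areas in desalted and precipitated-only plasma. It should then recalibrate through the new workflow with eight spiked levels, requiring at least five within ±15% of nominal and watching for saturation at the top.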